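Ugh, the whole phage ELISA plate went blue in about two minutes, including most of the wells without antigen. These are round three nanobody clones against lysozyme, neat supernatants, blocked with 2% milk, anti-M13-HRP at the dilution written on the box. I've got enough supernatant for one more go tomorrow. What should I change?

Most likely neat phage is sticking to the plastic, with excess anti-M13-HRP amplifying it. Diluting fixes both and stretches your supernatant.

1. Check the reagents today. TMB alone should stay colourless, so replace it if it doesn't. Then test conjugate on blocked wells without phage, at the box dilution and 3 and 10 times more dilute. Blue here implicates conjugate, blocking or washing, while clear wells point to phage.
2. Coat overnight with lysozyme at about 5 µg/mL. Tomorrow, block with 300 µL of fresh 4% milk for two hours.
3. Dilute supernatants 1:10 and 1:100 in 2% milk with 0.05% Tween, leave for 30 minutes, then bind for an hour. Refrigerate the remainder.
4. Wash six times with PBS plus 0.1% Tween after both phage and conjugate.
5. Use the conjugate threefold more dilute, or further if today's test requires it. Stop with acid while the negatives are still pale.

Pair every clone with an uncoated well, and include no-phage and helper-only controls. Put helper phage on lysozyme too, since this positively charged protein can attract phage nonspecifically. Look for at least threefold over the controls.

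If helper phage is clean but clones still bind uncoated wells, you've probably enriched milk or plastic binders. Screen round two, or repeat round three with another blocker.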